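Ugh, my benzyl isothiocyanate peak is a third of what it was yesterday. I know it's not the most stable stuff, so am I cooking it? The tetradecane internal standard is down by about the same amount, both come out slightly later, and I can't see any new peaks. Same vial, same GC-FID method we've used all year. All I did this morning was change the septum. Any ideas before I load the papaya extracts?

You're probably not cooking it. My best bet is a leak from the septum change. Tetradecane is very stable, so an equal loss of both means less sample is reaching the detector, and the later retention suggests lower column flow.

I'd check these in order:

- The septum may be badly seated, the wrong size or incorrectly tightened. Cool the inlet and oven, turn off the inlet pressure and fit a fresh one. Follow the manufacturer's tightening instructions, since overtightening causes coring and leaks too.
- The liner seal may have loosened as you undid the septum nut. Check the retaining nut and replace the O-ring if it's flattened or cracked. Look for septum crumbs in the liner while you're there.
- The inlet column nut may have been disturbed. Snug it gently, and replace the ferrule if it won't seal.

The quickest way to tell them apart is to run an electronic leak detector around those three points before dismantling anything. Avoid soap solution, which can contaminate the inlet. Without a detector, replace the septum first and reinject, or run the inlet pressure decay test. A normal pressure reading doesn't rule out a leak, because the controller can compensate.

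Once it's sealed, purge with carrier for 10 to 15 minutes before heating, then inject the same vial three times. You're ready for the papaya when retention times are back, areas are close to yesterday's and the ratio to tetradecane repeats within your usual limits. Don't rely on the internal standard to cover the problem, because leaks vary between injections and you could miss the weaker extracts.

If the inlet is tight but the peaks are still small and late, confirm that the pressure, flow and split settings were restored after the change, then measure the column and split vent flows. If retention recovers but the areas don't, try another syringe, as a new septum can plug the needle.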